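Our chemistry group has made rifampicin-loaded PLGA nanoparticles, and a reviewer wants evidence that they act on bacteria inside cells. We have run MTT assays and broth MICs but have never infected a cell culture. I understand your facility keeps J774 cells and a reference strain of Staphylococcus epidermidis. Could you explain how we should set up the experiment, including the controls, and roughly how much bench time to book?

Use a gentamicin protection assay: let the J774 cells ingest the bacteria, kill those left outside, treat, and count the survivors. Book about 25 to 30 hands-on hours over three to four weeks, covering a pilot and three independent runs. Each run spans four days, with roughly an hour for seeding, three for infection, two for harvesting and one for counting. Arrange biosafety approval and supervision first.

Confirm that the strain is sensitive to rifampicin and gentamicin. Seed 200,000 cells per well in 24-well plates overnight, in antibiotic-free DMEM with 10% serum. Add ten washed, log-phase bacteria per cell for one hour, wash, and apply 50 µg/mL gentamicin for another hour. Lyse three wells for the starting count, then treat the rest in medium containing 5 µg/mL gentamicin.

Run triplicates of untreated cells, blank particles, free rifampicin and loaded particles. Match the drug doses, starting at 1, 10 and 100 times the MIC, and match the blanks to the highest polymer dose. After 24 hours, wash three times, lyse in 0.1% Triton X-100 for ten minutes, and plate tenfold dilutions on tryptic soy agar. Report log CFU per well. A fall below the starting count, beyond that in untreated cells, supports intracellular killing by the drug.

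Plate the last wash to check for extracellular survivors, and run your MTT on parallel wells, since losing macrophages also lowers counts. Carried-over particles can keep releasing drug on the agar, so check that lysate from treated, uninfected cells doesn't suppress a known inoculum.

Use the pilot to confirm that enough bacteria survive untreated, because J774 cells can clear S. epidermidis themselves. If counts are low, shorten treatment to four to six hours or raise the inoculum. S. aureus persists better but requires BSL-2. Free rifampicin enters cells well, so particles that simply match it still answer the reviewer.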